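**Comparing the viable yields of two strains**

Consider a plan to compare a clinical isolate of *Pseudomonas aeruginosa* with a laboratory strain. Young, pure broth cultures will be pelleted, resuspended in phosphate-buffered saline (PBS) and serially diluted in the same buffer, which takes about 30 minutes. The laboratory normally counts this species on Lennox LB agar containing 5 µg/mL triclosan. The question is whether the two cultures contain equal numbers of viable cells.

Intrinsic resistance does not guarantee that every cell forms a colony on selective agar. After this period in PBS, *P. aeruginosa* loses about a quarter to four-fifths of its count on LB-triclosan plates, although the same suspension gives more colonies without triclosan. The mechanism is unknown. Since the fraction lost depends on the strain, identical handling does not make the comparison fair, and equally dense cultures can appear severalfold apart.

The simplest correction is to change the agar. Spread the PBS dilutions on Vogel–Bonner minimal (VBM) agar without triclosan, which recovers cultures as well as plain LB agar. Multiply the colony number by the dilution factor and divide by the volume plated. If VBM is later used for mixed samples, plate uninoculated material too, to confirm that background organisms are suppressed.

Where triclosan plates are required for pure cultures, use LB broth for resuspension, density adjustment and every dilution, working promptly to limit growth. Another buffer should not be assumed safe. For the present comparison, keep the PBS and count both strains on VBM.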